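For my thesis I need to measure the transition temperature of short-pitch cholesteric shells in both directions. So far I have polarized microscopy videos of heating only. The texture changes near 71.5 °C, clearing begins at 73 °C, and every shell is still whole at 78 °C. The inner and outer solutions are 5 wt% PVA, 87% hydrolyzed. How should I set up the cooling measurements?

Survival in a heating video does not establish survival on cooling. With your PVA, shells can rupture within seconds of becoming cholesteric again.

Remake both solutions with 5 wt% of a 99+% hydrolyzed grade, dissolved at 90–95 °C. That should preserve the shells and eliminate the change at 71.5 °C, which is probably an anchoring switch caused by your stabilizer.

The evidence covers only one mixture family, so film a small sample through clearing and back, counting shells at both ends. Correct the hydrolysis before tuning cooling rates.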